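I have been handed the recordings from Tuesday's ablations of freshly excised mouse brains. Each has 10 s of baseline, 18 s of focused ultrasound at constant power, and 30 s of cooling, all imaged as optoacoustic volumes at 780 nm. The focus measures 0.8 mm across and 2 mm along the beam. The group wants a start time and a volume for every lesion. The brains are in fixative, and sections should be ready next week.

My first impulse is to outline the biggest gain at 18 s, but what would that measure? The signal is proportional to the Grüneisen parameter, absorption and local fluence. Heat raises the first, while coagulation increases scattering and probably reduces the last. The core could peak well before switch-off and finish below the tissue around it. Waiting for a steeper rise would fail for the same reason. I need to find where the heating curve gets interrupted.

I will begin with (S − B)/B for every voxel, taking B as its baseline median. Voxels that decline from the start are probably limited-view artifacts and can go. Those that go up and then down must stay, because they carry the evidence.

Single voxels will be noisy, so I will pool them in shells. My elongation is h = 2/0.8 = 2.5, making r = √(x² + y² + (z/2.5)²), with z along the beam and the origin at the focus. I will try 0.25 mm shells and widen toward 0.5 mm if resolution or noise demands it. The time at which the innermost trace bends downward goes in the table as probable onset.

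Then I will fit A(1 − exp(−t/τ)) to each shell over the 18 s only. Including the cooling would make healthy tissue rise and fall too. To count as lesioned, a shell must climb above noise, show an interrupted rise and have R² below 0.95. A poor fit alone would also catch flat traces. These brains do not move, so I should not need the fallback of flagging slopes below −5% per second.

The boundary goes inside the outermost qualifying shell. I will report V = (4/3)π × 2.5 × r³ at both its radii, remembering that this coarse range may run a shell too small.

Other labs have had uneven success, so I will confirm that unsonicated regions are flat and calibrate the cutoff against next week's sections. Those can test my volumes, but the onset times will remain unverified.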